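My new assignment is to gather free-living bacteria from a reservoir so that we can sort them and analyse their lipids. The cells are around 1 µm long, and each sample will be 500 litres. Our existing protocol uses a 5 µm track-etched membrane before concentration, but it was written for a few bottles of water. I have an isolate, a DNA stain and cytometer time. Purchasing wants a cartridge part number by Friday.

Although 20 µm sounds ample, fibrous cartridges that coarse, pleats included, can lose about two in five micron-sized cells. I will request a few 35 µm pleated polypropylene units, which may rival our membrane. That lead comes from marine cyanobacteria and is unproven here. I will therefore pump diluted isolate through the whole setup at operating speed, in replicate, and divide total cells recovered by total cells loaded. If the cartridge trails the membrane, I go coarser. If they agree, I confirm with 500 litres of reservoir water before ordering more.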